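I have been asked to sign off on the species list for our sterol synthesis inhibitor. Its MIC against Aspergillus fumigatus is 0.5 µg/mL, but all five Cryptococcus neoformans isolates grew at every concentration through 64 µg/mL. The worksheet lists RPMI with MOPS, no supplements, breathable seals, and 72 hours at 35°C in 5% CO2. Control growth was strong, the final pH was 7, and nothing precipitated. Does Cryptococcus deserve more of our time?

Ordinarily I would drop a species with MICs this high, and the weakness of that habit is that most plates sit in room air. Air can hide a membrane-directed compound's activity against C. neoformans, which may become susceptible only at the CO2 level found in tissue. These plates, however, spent their whole incubation in 5% CO2, with healthy controls and steady pH. The compound has already had that chance and still failed. I will take the result at face value, record the MIC as above 64 µg/mL with its conditions, and deprioritize Cryptococcus.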